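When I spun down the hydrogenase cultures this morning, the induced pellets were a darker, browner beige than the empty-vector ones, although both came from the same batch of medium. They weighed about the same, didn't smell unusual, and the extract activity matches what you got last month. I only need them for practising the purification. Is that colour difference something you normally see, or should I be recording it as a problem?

That colour difference is normal, and I wouldn't record it as a problem. Hydrogenases contain iron-sulfur clusters, which absorb broadly around 400 nm, so cells making a lot of them often look tan or brown beside an empty-vector control. Induced cells in iron-supplemented medium can also deposit a little iron sulfide, which adds a greyer tone and won't matter here. With similar pellet weights and the same extract activity as last month, you have good material to practise on.

A notebook line such as "induced pellets darker brown than empty vector, similar wet weight, activity as last month" is enough. Add a photo of the tubes side by side on white paper if you still have them, since it makes a handy reference for later batches.

Go ahead with the purification, or freeze the pellets at −80 °C until you're ready. Splitting them first will give you more than one attempt without repeated thawing. The colour is also useful while you learn:

- The cleared lysate should keep some of the brown tint. The debris pellet often looks dark too, so keep a little for the gel to see how much enzyme stayed behind.
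- You may see a yellow-brown band form at the top of the column and move down during elution, which helps you choose fractions. Dilute enzyme can look colourless, so keep the pale fractions until you've assayed them.
- A UV-vis spectrum of the eluate should show a broad shoulder around 400 to 420 nm. Its ratio to the 280 nm peak is a quick way to compare cluster content between preps of similar purity.

Colour mostly reports on iron and won't tell you whether the active site is complete, so use activity to judge how the purification went. Save a small sample and note the volume of the extract, flow-through, wash and eluate, and you'll be able to work out your recovery and see which step needs more practice.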